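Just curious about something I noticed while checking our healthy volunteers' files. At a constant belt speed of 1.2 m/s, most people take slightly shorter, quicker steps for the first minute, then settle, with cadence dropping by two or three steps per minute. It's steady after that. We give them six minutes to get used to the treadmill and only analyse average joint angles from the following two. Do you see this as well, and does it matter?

Yes, that's a well-recognised pattern, and it doesn't matter for your analysis. People tend to start on a treadmill with slightly shorter, quicker steps, then lengthen them as they get comfortable with the belt. At a fixed speed, longer steps necessarily mean a lower cadence, and two or three steps per minute is only about 2 to 3%.

Your volunteers settle within a minute and you start analysing after six, so the adjustment is long over. Six minutes is a commonly used familiarisation period for healthy adults, and two minutes gives you roughly 110 strides, which is plenty for average joint angles.

I'd keep the protocol as it is. If you ever stop the belt or change speed between conditions, allow another minute or so before recording. For the methods section, it's enough to give the familiarisation time and say that cadence had stabilised before the analysed period.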